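A blank culture from a swabbed copper surface seems to show that nothing survived. Press growth gel onto the metal, however, and hundreds of colonies may appear. The methods nearly agree on steel, but copper-injured bacteria probably die during swabbing, so assuming the usual recovery exaggerates the killing.

The ratio between what is present and what gets counted must be established for each kind of sample.

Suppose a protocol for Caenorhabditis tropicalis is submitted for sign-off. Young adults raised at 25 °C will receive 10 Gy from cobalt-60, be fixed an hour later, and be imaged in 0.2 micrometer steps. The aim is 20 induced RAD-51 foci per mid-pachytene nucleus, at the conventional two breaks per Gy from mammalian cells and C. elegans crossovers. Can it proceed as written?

The protocol turns an estimate from other systems directly into a visible count. Wherever those systems yield more, such a forecast runs high. Breaks are like the surviving bacteria, foci like the colonies, and one focus per break like the assumed recovery. A sparse result could be misreported as unusual radiation resistance. The match is only logical, and gives no reason to think that gentler handling would reveal more foci.

C. elegans nuclei can gain just 0.7 foci per Gy, so 10 Gy adds about seven, and adding twenty takes nearly 30 Gy. Whether fewer breaks form or some escape RAD-51 detection is unsettled. Results are mixed even in that species, so test this one before sign-off.

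1. Irradiate at 0, 10, 20, 30 and 45 Gy.
2. Score six or more gonads per dose over two replicates, excluding apoptotic nuclei.
3. Subtract the unirradiated mean and interpolate to 20 induced foci.
4. If that needs over 30 Gy, check positions along chromosomes, which are abnormal at 60 Gy in C. elegans.
5. Confirm the dose independently, then enter it in the protocol.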